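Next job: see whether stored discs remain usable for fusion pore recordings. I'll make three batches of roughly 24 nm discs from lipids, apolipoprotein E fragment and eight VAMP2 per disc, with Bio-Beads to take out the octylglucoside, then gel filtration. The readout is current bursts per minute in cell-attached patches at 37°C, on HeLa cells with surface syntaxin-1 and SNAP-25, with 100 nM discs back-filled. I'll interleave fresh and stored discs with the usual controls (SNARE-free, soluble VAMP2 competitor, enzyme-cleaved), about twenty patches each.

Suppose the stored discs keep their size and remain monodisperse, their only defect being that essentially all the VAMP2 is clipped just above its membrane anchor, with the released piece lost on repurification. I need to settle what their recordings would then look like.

Clipping VAMP2 just above its anchor removes the SNARE motif that zippers with syntaxin-1 and SNAP-25. The remaining stubs cannot dock the disc or pull the membranes together, and since the released piece is lost on repurification, there is no soluble competitor either. Functionally, these are SNARE-free discs, however good they look on gel filtration.

Could the apolipoprotein E scaffold produce bursts anyway? Its amphipathic helices bind lipid, so a disc held against the cell might conceivably perforate the membrane. However, these discs have lost the tether that would hold them there, and their unchanged size suggests that the scaffold is still wrapped around the rim with its hydrophobic face buried. To mimic fresh discs, chance collisions would have to open pores about as often as SNARE-driven docking does. That is unlikely, and your SNARE-free discs, carrying the same scaffold, already measure any such contribution.

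Surviving intact VAMP2 should matter little too. Even if 2% escaped cleavage, only roughly one disc in 200 would have two intact copies on the same face, and single copies open pores poorly.

Expect the stored discs to give mostly quiet patches with occasional background bursts, at a rate well below fresh discs and about equal to the SNARE-free and enzyme-cleaved controls. Seals and baseline currents should look normal, and the rare bursts should not be interpreted as altered fusion pores. The assay would correctly report these discs as unusable. Running stored aliquots on SDS-PAGE would reveal the clipping before you spend time patching.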